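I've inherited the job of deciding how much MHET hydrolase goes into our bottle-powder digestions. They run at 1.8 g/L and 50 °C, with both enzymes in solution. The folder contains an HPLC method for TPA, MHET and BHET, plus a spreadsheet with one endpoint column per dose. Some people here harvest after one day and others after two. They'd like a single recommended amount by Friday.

I may owe them two answers. The helper can drag on depolymerization even at low doses, and clearing inhibitory MHET repays that only later. Zero could win on day one and a middling dose on day two. Purity would hide this.

I'll hold PET hydrolase constant, add 0, 1/6, 1/3, 1/2 or 1 molar equivalent of helper, and sample twelve-hourly through 48 hours. At each time I'll divide summed product moles by the helper-free sum, then pick separately for each harvest. Other groups' findings conflict, so I'll rerun the series to check.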